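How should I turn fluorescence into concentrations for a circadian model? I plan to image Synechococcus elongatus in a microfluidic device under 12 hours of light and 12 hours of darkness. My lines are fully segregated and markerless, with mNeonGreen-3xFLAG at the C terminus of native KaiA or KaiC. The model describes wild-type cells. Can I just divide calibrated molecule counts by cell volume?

Best answer: First find out whether your lines contain as much clock protein as wild type. In constant light, this tag leaves some S. elongatus proteins, including Prk and Gap2, at around half their normal level, even with a scarless insertion. Perfect microscope calibration won't reveal that, because it only counts what is there.

Don't borrow that factor of two, though. It isn't established for cycling light, so you need your own measurement.

Grow replicate tagged and wild-type cultures under conditions matching your imaging, and harvest them together at several day and night phases. Blot dilution series with antibodies against the native Kai proteins, or use mass spectrometry on peptides common to both forms. Normalize to total protein. Another Kai protein is a poor reference, since an untagged partner can fall too, as happens with Prk and Gap2.

At each phase, calculate r = tagged abundance / wild-type abundance. Where r is close to one, give your model count / volume. Where it clearly differs, give it count / (r × volume).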